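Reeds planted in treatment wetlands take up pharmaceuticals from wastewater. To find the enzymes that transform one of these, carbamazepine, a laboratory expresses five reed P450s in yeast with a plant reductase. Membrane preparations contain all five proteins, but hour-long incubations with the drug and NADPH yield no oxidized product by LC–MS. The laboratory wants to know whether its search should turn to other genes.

Excluding these genes would be premature, because an expressed, active P450 can appear silent in one assay format. Herbicides illustrate both directions. Pinoxaden and clodinafop oxidation can be visible in intact yeast yet undetectable in microsomes. Nicosulfuron can do the opposite, and is therefore assayed first in microsomes with NADPH. These examples cannot predict how carbamazepine will behave, so it must be checked directly.

For any substrate not validated in microsomes, the next step after a negative is whole-cell feeding. Induce each strain and an empty-vector strain, incubate them with the compound for 24 hours, and compare their supernatants by LC–MS. The cells provide their own NADPH. Examine even small peaks above the control, confirming them by accurate mass and fragmentation.

In both formats, also run a yeast-expressed enzyme known to oxidize carbamazepine, such as human CYP3A4 with a compatible reductase. Success with another compound is no substitute. Product in either format demonstrates turnover, although cultures give no specific activity. If the reference fails in both, the reed enzymes remain unresolved.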